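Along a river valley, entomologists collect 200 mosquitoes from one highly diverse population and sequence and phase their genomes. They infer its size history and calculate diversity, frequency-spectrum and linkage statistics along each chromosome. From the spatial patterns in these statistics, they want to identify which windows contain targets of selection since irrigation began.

The customary classifier learns only completed sweeps, their flanks and neutrality, leaving unfixed alleles without a correct label. Their likely label can be reasoned out.

1. Let a fraction p of chromosomes share one swept haplotype. Pairs within that fraction barely differ, so diversity relative to background is roughly 1 − p².
2. At a completed hard sweep's center, p = 1. On its flanks, recombination makes p < 1.
3. At a partial hard sweep's center, p < 1 too, whereas soft sweeps typically raise several haplotypes. Expect mostly linked calls and few soft ones.
4. Separating these cases requires examples of them. Add partial hard, partial soft and both linked counterparts, simulating about 2,000 per class under the inferred history.
5. Since p is unknown, draw it uniformly from 0.20 to 0.99, starting soft sweeps at up to 0.20. Match real masks and mispolarization.
6. Since central diversity is ambiguous, give a convolutional network normalized statistics across 11 subwindows, including iHS and SAFE summaries.

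This should recover most partial hard sweeps while largely preserving other accuracy. Empirical support is mixed, so compare it with five classes on held-out simulations.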